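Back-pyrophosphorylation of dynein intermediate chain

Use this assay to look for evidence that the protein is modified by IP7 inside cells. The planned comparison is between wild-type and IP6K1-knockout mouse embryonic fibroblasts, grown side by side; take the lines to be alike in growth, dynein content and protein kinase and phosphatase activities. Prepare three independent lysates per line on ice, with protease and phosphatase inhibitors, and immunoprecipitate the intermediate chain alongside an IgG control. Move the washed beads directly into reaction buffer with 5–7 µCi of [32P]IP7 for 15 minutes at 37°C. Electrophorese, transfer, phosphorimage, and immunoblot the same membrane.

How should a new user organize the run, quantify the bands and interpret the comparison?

Keep in mind that this readout runs backwards. IP7 transfers its labelled β-phosphate to already phosphorylated serines, so sites pyrophosphorylated inside the cell are unavailable for labelling on your beads.

Weak labelling could also mean less priming by CK2. However, priming would have to differ about as much as the signal does, and with kinase and phosphatase activities alike in your lines, there is no good reason to expect that. Loss of the existing modification during handling would shrink the difference, but pyrophosphoserine resists common protein phosphatases, and your cold, inhibited lysates should preserve it.

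Process the lysates as three wild-type/knockout pairs, each with IgG controls, using equal protein input and one magnesium-containing [32P]IP7 master mix. Stagger the starts so that every tube gets 15 minutes, stop with sample buffer, and run each pair on the same gel. Keep both the phosphorimage and immunoblot below saturation. Measure the intermediate-chain band with identical boxes, subtract local background and any matching IgG signal, and divide by that lane's immunoblot signal. Then calculate the wild-type/knockout ratio for each pair.

If the protein is modified in cells, you should see stronger labelling in the knockout, whose low IP7 leaves more primed sites free. A ratio consistently below one is sound, indirect evidence of IP6K1-dependent pyrophosphorylation. For example, 0.4 means about 60% fewer available sites in wild type. Equal, clear signals mean no detectable occupancy difference, while no signal in either line is uninformative.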